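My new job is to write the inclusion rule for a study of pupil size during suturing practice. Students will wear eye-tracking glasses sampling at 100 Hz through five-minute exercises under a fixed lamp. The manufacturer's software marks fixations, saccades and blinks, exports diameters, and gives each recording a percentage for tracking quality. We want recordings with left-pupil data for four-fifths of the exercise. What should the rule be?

The same program both interprets the gaps and grades the recording. If it regards some gaps as normal behaviour and leaves them out of the grade, equipment failures that resemble them can disappear from view, especially when no time limit separates the two.

Slipping glasses could lose the left pupil for half a minute, and that might be logged as one blink. A rule of "quality above 80%" would then admit recordings that fall short.

I know this happens with SMI's remote trackers, whose tracking ratio doesn't penalise blinks and whose blinks apparently have no maximum duration. A 98% rating there can conceal the absence of over a third of one eye's data. For these glasses it's only a suspicion, because their software may count blinks as missing.

I'll base the rule on the left eye's uninterpolated samples: at least 24,000 of the expected 30,000 must have a positive diameter and no blink label. I'll add a provisional five-second ceiling on blinks. On pilot recordings, I'll plot my coverage against the manufacturer's percentage. They should agree if blinks count as lost, and wherever the percentage is much higher, I'll inspect both eyes' traces with the blink labels overlaid.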